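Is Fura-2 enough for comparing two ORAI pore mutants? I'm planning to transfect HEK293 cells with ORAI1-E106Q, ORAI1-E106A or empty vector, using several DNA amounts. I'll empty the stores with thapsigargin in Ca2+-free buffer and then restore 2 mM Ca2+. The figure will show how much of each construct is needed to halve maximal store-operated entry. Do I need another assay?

No, the add-back suits this question. Trouble arises when a flat add-back is taken to mean complete block during agonist-evoked oscillations. E106Q can leave HEK293 cells spiking, although it largely stops HSG salivary cells, so that claim needs a zero-entry control in the oscillation assay.

Your endpoint is half-maximal entry after full store depletion, comfortably above the detection limit. Measure the initial slope or baseline-subtracted peak in expressing cells, normalize to empty vector, and plot against DNA amount. Label flat traces as below detection, and read off each construct's halfway point.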